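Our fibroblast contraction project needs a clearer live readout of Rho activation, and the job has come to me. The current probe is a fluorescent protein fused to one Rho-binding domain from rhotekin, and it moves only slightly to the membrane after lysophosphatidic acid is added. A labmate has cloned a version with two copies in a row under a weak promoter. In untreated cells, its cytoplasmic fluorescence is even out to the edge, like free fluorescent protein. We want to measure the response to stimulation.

The main thing is to stimulate cells carrying the two-copy probe and measure its relocation alongside the original. Repeating the binding domain is the usual way to strengthen such a sensor, and it suits this one.

I would hesitate if these were WASp CRIB domains for Cdc42. Two of those directly in tandem can put a sensor on the resting plasma membrane even with a weak promoter. I would then place the fluorescent protein between them or fuse one to dimericTomato, which partly prevents the rim and improves on a single domain. But ours come from rhotekin, for which repetition works, and the untreated cells look like the free fluorescent protein control. I have no reason to redesign it.

1. I will express each probe with a membrane marker and choose similarly dim cells, because a large unbound pool conceals relocation.

2. I will record a short baseline, add lysophosphatidic acid and continue for about five minutes at unchanged settings. Vehicle-treated cells will show any bleaching or drift.

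3. I will measure a cytosolic region away from the nucleus and edge, subtract background, and calculate depletion as 100 × (1 − after/before). Both probes will be scored over the same time windows.

4. I will check that the membrane-to-cytosol ratio increases. These cells contract, so the marker must show that a change in shape does not account for the brighter edge.

5. I will run the routine specificity controls, recruiting Rho, Rac and Cdc42 activators separately. I will also test binding to constitutively active GTPases tethered in the nucleus, or on mitochondria if the probe does not enter the nucleus.

If the two-copy version gives the larger, Rho-selective response I expect, we will use it as built for the contraction experiments. I will revisit its resting distribution and response size if we change the linker, tag or cell type.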